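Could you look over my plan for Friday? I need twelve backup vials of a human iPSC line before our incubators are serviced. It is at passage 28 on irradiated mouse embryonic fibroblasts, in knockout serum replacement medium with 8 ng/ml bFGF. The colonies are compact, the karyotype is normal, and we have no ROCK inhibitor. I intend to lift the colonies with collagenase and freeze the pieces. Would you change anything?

Go ahead as planned. Preserving clumps can cost colonies when cells are adapted to human mesenchymal feeders without added bFGF, where Accutase single cells can recover better. Your feeders are mouse fibroblasts, so that exception gives you no reason to switch.

Lift with collagenase, pipette sparingly to keep the pieces intact, and cool slowly in your standard DMSO medium before transferring to liquid nitrogen. Thaw onto fresh mouse feeders with your usual bFGF, which they need to prevent differentiation. Confirm that one vial recovers before ending the live culture.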